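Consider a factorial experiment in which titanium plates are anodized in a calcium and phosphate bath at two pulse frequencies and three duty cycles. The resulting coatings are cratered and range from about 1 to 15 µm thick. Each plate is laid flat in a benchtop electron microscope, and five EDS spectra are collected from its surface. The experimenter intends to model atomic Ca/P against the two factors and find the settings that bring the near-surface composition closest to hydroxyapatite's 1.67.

Before fitting the model, measure Ca/P on polished cross-sections. Face-on readings of such coatings can be up to about 0.5 higher than section readings. Because the gap varies between coatings, it can move the apparent optimum, and neither replication nor a single correction factor removes it.

At 12 kV, a spectrum blends roughly 1–1.5 µm of dense apatite, and more of porous material. In a thin coating, this includes the titania-rich inner layer. In a thick one, calcium-rich deposits or absorption of phosphorus X-rays by rough features may raise the ratio, although these explanations are untested. A section provides flat geometry and a choice of depth.

1. Record thin-film X-ray diffraction patterns and face-on spectra for every condition before cutting, and eliminate none on face-on Ca/P alone.
2. Cut perpendicular to the coating, mount in conductive resin, grind, and polish with diamond and then colloidal silica.
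3. Image the section to measure the layers and confirm that the outer edge survived.
4. Run at least three separate line scans from the metal outward at 12 kV and 5,000–10,000×, preferably on replicate plates. Use about three points per micrometer for thick coatings and ten for thin ones. Adjacent points overlap and are not replicates.
5. Find the outer layer, where titanium falls and calcium and phosphorus level off, and the surface, where both drop into the resin.
6. Average the outermost 2 µm, omitting resin and voids. Narrow the window if it reaches the inner layer. For coatings near 1 µm, use 0.5 µm and expect some mixing.
7. Divide mean calcium atomic percent by mean phosphorus atomic percent for each scan, and report each condition's mean and spread.

Absolute accuracy is unproven, so check the ranking against diffraction. Mixtures can match 1.67 by chance, and carbonate, detectable by infrared spectroscopy, can push apatite above it. Report the face-on values too, since wet polishing may remove soluble calcium salts.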